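In simulated populations adapted to mountain-like or patchy landscapes, geometric genomic offset predicts establishment better when correlated environmental variables, including the true drivers of adaptation, are fitted one at a time. In patchy landscapes, the usual joint fit can cost about a third of the explained variation and do worse than plain Euclidean environmental distance. The loss arises when the coefficients are estimated, but its mechanism isn't established. Joint fits may divide effects noisily among correlated variables, or assign complex allele patterns and leftover population structure to the wrong variables.

If your variables mix the drivers with correlated proxies, fit them separately.

1. Keep all SNPs with minor allele frequency above 1%. Preselecting outliers gives no consistent benefit.
2. Fit one latent factor mixed model per variable, choosing the number of factors, K, from a genetic principal component analysis. In R's LEA package, use `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`, where Y holds allele frequencies and X holds environments.
3. Bind the coefficients into a matrix B, with L rows for SNPs and one column per variable.
4. For each vector d of environmental differences between source and site, scaled like X, compute the offset as dᵀBᵀBd/L. Lower offsets predict better establishment.

If you prefer the joint fit, or work in a different system, rank the same sites both ways with identical SNPs, scaling and K. Repeat, leaving out each population in turn. If the rankings consistently agree, keep the joint fit. If they differ, favor separate fits when the drivers are included, and otherwise treat the disputed rankings as uncertain. This shows whether the choice matters, but not why or whether either ranking is accurate.

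The advantage applies to ranking sites for one source, with about ten founders and drivers that have equal numbers of proxies, correlated at up to about 0.8. With a hundred founders, simulated populations almost always establish, whatever the offset. Expect poorer predictions for sources from mid-range environments. The advantage isn't established for real data or when the drivers are missing, which is probably usual. Jointly fitting leading environmental principal components doesn't restore accuracy and can lower it.

Keep the joint fit when you use only a few known, mutually uncorrelated drivers. It also works well when the included drivers follow simple linear gradients, proxy correlations stay within about 0.8 and the source is environmentally extreme. Fit separately when a complex landscape's drivers are mixed with correlated proxies. If you may have only proxies, report rankings from both separate fits and jointly fitted principal components (95% of variance is a workable cutoff), and treat sites where they disagree as unresolved.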